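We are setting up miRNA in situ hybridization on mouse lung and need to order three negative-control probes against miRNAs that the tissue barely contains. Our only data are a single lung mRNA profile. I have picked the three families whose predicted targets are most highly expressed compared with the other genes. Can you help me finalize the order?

Ordering now could give you controls that stain real miRNA, which you would mistake for background. In a single profile, raised targets mark no greater scarcity than unshifted ones, as far as can be detected. They may instead reflect gene properties, such as long, GC-poor 3′UTRs.

Use the profile only to exclude families with lowered targets, which suggest abundance (one-sided Wilcoxon, p < 0.1, against all expressed predicted targets). Treat everything left as equally eligible. Measure several candidates in lung by RT-PCR, including their close relatives, and order probes for three that are undetectable.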